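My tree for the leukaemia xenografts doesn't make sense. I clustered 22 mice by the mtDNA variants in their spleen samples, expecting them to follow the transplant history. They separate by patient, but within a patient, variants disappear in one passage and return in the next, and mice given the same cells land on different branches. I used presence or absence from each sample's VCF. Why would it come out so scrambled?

Most likely, presence or absence is turning detection noise into branches. A variant hovering near the calling threshold drops in and out, and a missing VCF entry can simply mean poor coverage.

Take every variant seen in each patient's mice and recount reference and alternate reads in all their BAMs. Cluster on allele fractions, treating poorly covered sites as missing and keeping variants that reach about 5% somewhere. Lower calls can include systematic errors even at high depth, so check for excess transversions, such as T>G, before adding them. Finding reads for the vanished variants, above the background in other patients' mice, confirms the diagnosis.

Also align to a combined human and mouse reference, since mouse mtDNA can create calls that track spleen engraftment.

Any remaining scatter may be real, because mice given the same cells can engraft different subclones. In that case, plot allele fractions along the known transplant history instead of forcing a tree.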